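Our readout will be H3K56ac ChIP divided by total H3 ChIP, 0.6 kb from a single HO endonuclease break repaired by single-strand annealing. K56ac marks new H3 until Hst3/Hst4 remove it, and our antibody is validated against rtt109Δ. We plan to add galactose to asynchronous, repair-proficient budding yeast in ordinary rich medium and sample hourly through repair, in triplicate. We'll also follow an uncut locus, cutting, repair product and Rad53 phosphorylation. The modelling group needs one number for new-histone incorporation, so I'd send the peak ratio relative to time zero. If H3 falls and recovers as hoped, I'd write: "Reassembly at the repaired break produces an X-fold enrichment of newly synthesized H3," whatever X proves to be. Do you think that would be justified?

The proposed sentence requires the K56ac/H3 ratio to track new-histone content in the same way at every time point. Dividing by H3 accounts for nucleosome loss, and the rtt109Δ validation addresses antibody specificity. Galactose will induce HO poorly if the rich medium contains glucose, but the cutting assay would expose that. Resection changes the available template, although this should largely cancel between the two immunoprecipitations.

The break, however, does more than provide a site for reassembly. Repair by annealing can take hours, during which the checkpoint holds cells in G2/M. Time zero is an asynchronous mixture, including S-phase cells rich in K56ac, whereas the later samples are expected to be largely arrested. The fold change therefore depends on how many cells happened to be replicating at the start.

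Arrest alone should lower the background, since Hst3 and Hst4 normally erase the mark after replication. But damage signalling through Mec1 also promotes Hst3 degradation. K56ac deposited by replication or ordinary turnover may then persist, and removal should resume as the checkpoint switches off, around the time repair finishes. The same amount of incorporation could thus give quite different peaks.

Would the controls resolve this? Rad53 phosphorylation shows when the checkpoint is active, but does not measure deacetylation. The uncut locus reveals the global shift, so an excess at the break would support local deposition. It cannot convert that excess into an amount of new H3, because the fraction of new histone still acetylated remains unknown. Nor does H3 recovery supply that conversion.

I would not accept the sentence or send X as an incorporation parameter. Run the time course, and report it as K56ac/H3 enrichment at the break relative to the uncut locus at each time. If the modellers need incorporation itself, measure it with an inducible, epitope-tagged H3.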